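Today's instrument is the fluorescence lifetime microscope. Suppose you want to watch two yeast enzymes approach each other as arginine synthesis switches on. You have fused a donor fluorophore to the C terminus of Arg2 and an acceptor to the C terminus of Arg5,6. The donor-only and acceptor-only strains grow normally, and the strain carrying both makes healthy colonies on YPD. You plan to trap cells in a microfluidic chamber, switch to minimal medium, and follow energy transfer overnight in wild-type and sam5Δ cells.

Before you book the microscope, find out whether those cells can make arginine. These two proteins can each tolerate a C-terminal tag, yet tagging both can produce an auxotroph. YPD supplies arginine, so your healthy colonies cannot settle it. You could spend the night filming starvation.

Some of you will object that Arg5,6 is cleaved, leaving the tag on the reductase, while Arg2 binds the kinase. That is true, and the pair can fail anyway. Knowing the binding partners cannot clear a combination. Perhaps a larger assembly withstands one disturbance but not two.

Nor can one genotype vouch for another. Losing SAM5 can remove this pair's arginine requirement, while making tagged Arg7 with tagged Arg5,6 the pair that fails. Your comparison might therefore be between starving and growing cells.

So first, collect the untagged, donor-only, acceptor-only and double-tagged strains in both backgrounds.

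Second, wash the cells, adjust them to about OD 0.5, and spot tenfold dilutions on YPD, minimal medium, and minimal medium with 1 mM arginine.

Third, look for the double alone failing on minimal medium. Rescue by arginine places the fault in that pathway. If only a complete amino acid mixture helps, leave out each component in turn, then confirm that the required ones suffice together.

Fourth, count doublings in liquid minimal medium as log2(final OD / starting OD). Reserves might support one or two, so dilute again and see whether growth continues. Confirm any defect in independent isolates.

Fifth, if the pair fails, move or replace a tag and repeat the tests. Separate single-tagged strains will serve for localization, but energy transfer needs both labels. Perfusing arginine leaves the defect in place and suppresses the pathway you came to watch.

The evidence comes from plates in one prototrophic background, and the mechanism is inferred. Your fluorophores and linkers may work, but assume an arginine requirement until you have shown that they do.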